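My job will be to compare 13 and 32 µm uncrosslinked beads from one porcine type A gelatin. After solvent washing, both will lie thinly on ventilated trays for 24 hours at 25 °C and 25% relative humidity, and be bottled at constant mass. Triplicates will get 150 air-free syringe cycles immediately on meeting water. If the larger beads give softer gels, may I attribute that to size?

With no pause between wetting and testing, a delay left by processing could pass for a property of the particles. High-vacuum drying causes such a delay in these beads, which probably lets shear go by before they can bond.

Neither of my batches will see a vacuum, however. They go from open trays to bottles, under just the conditions that give a promptly wetting powder suited to immediate mixing. Gelatin, air and cycle count also match. I will mix straight away as intended, and report a reproducible drop in modulus as an effect of bead size at 150 cycles.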